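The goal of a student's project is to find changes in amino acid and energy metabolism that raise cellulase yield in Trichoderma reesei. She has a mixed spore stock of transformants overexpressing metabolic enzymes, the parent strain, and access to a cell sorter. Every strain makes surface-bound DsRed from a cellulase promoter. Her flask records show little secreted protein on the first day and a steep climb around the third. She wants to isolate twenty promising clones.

A cell's brightness arises from transcription, synthesis and export of the reporter, and mostly reflects whichever is slowest. As a working model, write output = min(D, C), where D is the demand set by the promoter and C is the rate metabolism can support.

Her constructs aim to raise C. While D is below the parent's C, every improved clone gives output D, just like the parent. The usual 13-hour germling sort could therefore miss them all. Differences emerge when D exceeds C, most plausibly during her third-day climb.

It follows that she should sample then, after 72 hours on 2% microcrystalline cellulose. Mycelium that old is unsortable, so she must release protoplasts, using 10 mg/mL lysing enzymes plus 1 mg/mL cellulase in stabilized buffer at 30 °C. Sufficient DsRed remains afterward. Since about one in three regenerates, she should collect sixty that outshine parental protoplasts, in glucose medium with 1 M sorbitol.

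This model is unproven, and some bright clones may disappoint, so each needs a flask endoglucanase assay against a marker-matched parent.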